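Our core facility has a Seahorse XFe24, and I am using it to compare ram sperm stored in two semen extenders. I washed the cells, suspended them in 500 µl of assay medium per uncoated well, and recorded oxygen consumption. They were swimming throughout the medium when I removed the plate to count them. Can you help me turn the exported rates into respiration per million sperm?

These rates arise when the probe descends, encloses a small chamber and follows the oxygen decline inside it. Sperm swimming elsewhere contribute nothing, so dividing by the well total greatly understates respiration.

Get your plate's chamber volume from the manufacturer. Divide each rate by (post-run sperm per µl × chamber volume in µl), then multiply by one million. This assumes even dispersion.

Attachment is unnecessary if the suspension gives enough signal and mixing restores oxygen. About 40 million/ml suits mouse sperm on an XFp, but titrate for your species and instrument, checking for steady rates and full oxygen recovery.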